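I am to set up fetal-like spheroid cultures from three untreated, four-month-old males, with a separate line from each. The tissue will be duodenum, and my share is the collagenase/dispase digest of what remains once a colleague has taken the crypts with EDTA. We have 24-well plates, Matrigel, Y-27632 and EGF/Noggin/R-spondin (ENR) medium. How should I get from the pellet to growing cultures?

My instinct is to copy the crypt routine, but I would be applying a method for cells that are already dividing to cells that may be at rest. For those, the first physical contact could matter. Spreading across a surface may resemble wound repair enough to activate them, whereas being encased at once may leave them idle. I should treat that as a proposed explanation only.

The practical difference is clearer, although the evidence comes from a single laboratory. This digest, mixed into domes, gives spheroids from roughly one animal in three. I might finish with one line and a mistaken belief that the other two males were poor donors.

So I will let the cells attach to set gel from liquid, and cover them afterwards. While washing the pellet, I'll set 150–200 µL Matrigel per well at 37°C. Each well gets about 250 µL of cells in ENR, followed by an undisturbed hour in the incubator. Then I'll ease off the medium and debris, add 100–150 µL Matrigel, and let it harden. The first feed is 500 µL ENR with 10 µM Y-27632, replaced by basal medium at 48 hours. All three mice stand a good chance of giving cysts in about six days. If one doesn't, I'll review the attachment step before requesting another.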